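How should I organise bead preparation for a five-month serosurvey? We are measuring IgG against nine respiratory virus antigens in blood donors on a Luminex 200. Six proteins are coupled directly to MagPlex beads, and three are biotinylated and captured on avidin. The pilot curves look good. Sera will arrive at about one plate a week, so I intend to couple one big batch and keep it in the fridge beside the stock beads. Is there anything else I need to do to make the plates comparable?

Coupled beads keep only as well as the protein on them. Over weeks at 4°C, less stable antigens, especially biotinylated ones, can gain or lose signal, so no single plate factor will correct them. The beads do tolerate one freeze-thaw, including those with avidin, so put single-use aliquots at −80°C as soon as they are loaded and blocked.

Use PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You need no glycerol. Store each region separately in the dark, at 60,000 beads per tube (96 wells × 500 beads × 1.25).

Leave one set refrigerated and compare it with a thawed set after 24 hours, titrating positive serum in triplicate. Curves should overlap for all nine antigens, with CVs between conditions generally below 10%. Any that fails needs small, fresh couplings.

Each week, thaw, resuspend and pool one set, and never refreeze it. Include freshly thawed control serum and chart every antigen. Your survey fits the six-month working limit, but that figure reflects one laboratory's practice, so watch those charts.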